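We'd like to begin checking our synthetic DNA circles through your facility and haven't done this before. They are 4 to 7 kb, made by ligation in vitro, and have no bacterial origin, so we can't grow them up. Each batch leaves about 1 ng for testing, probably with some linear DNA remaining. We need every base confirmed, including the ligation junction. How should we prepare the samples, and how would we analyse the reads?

I would remove the linear DNA, amplify the circles by rolling circle amplification (RCA), and nanopore sequence the product, since 1 ng is too little for standard library preparation.

1. Keep half in reserve. Treat the rest with exonuclease V and ATP for 30 to 60 minutes at 37 °C, then heat inactivate. Avoid T5 exonuclease, which also destroys nicked circles.
2. Amplify duplicate aliquots with phi29 and protected random hexamers, typically overnight at 30 °C. Include water and unligated controls.
3. Digest a little with a single cutter, expecting a unit-length band.
4. Debranch the remainder with T7 endonuclease I, bead purify, and submit about 1 µg with your expected sequence, labelled as RCA product.
5. Aim for at least 200-fold coverage. Align with minimap2 to two tandem copies of the reference so reads cross the junction, and split them into single repeats for consensus and variant calling.
6. Require support from both strands and both duplicates, disregarding sporadic RCA chimeras. Confirm the junction and doubtful homopolymers by Sanger.

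An alternative to RCA is PrimeSTAR GXL PCR with inward-facing primers spanning about 130 bp, away from the junction. Alongside the short product, this can give the whole circle plus that overlap. Gel purify and sequence the long band, trim the primers, and read their sites from the internal copies. Test it at your circle sizes, and keep the exonuclease step because linear concatemers also amplify.

Either route confirms the batch consensus. To detect rare errors or resolve long homopolymers, add Illumina sequencing. Neither can tell you the fraction that was circular, so measure that by qPCR before and after exonuclease. Pilot the workflow on 0.5 ng of a known plasmid first.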